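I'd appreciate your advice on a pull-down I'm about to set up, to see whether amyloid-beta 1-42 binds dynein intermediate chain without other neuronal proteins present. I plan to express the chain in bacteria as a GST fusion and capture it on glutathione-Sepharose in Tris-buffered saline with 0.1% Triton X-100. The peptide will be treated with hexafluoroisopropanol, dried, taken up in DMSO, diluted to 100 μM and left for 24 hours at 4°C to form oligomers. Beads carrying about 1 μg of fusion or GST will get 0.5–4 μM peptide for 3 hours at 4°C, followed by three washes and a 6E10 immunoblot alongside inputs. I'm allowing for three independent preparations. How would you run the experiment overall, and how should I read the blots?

Run it as planned, with fusion and GST beads side by side at every peptide concentration in all three preparations. Reproducible, dose-dependent recovery on the fusion, well above GST, indicates binding without other neuronal proteins.

Oligomeric amyloid-beta is sticky, but adsorption to Sepharose or GST, and any aggregates that settle with the beads, will also appear in the GST lanes. Triton and washing should keep that background manageable. Equal protein masses give roughly four times more GST molecules than fusion, making the control conservative.

Match bead volumes, use low-binding tubes and transfer the beads to fresh tubes before elution. Confirm intact bait by protein staining, and run the samples with inputs on a Tris-tricine gel. Quantify the whole 6E10 signal at unsaturated exposures, subtracting the matching GST lane.

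Equal signals on both beads give no evidence of specific binding. Blank pull-downs with good inputs mean that no interaction survived these conditions. SDS alters oligomers, so attribute any binding to the oligomer preparation without assigning it to a particular band size.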